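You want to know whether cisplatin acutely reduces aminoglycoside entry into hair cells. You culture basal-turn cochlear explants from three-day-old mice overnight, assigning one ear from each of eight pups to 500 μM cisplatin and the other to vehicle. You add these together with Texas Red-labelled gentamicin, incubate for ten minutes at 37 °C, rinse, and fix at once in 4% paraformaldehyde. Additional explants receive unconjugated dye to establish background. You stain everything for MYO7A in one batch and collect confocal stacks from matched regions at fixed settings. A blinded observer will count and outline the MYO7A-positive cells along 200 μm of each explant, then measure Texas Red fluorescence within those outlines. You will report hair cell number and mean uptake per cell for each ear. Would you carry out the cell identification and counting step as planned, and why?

Cisplatin kills hair cells, and 500 μM is a high dose, so I have to consider whether it could change which cells get measured. If the cells that took up most gentamicin died or lost their MYO7A, I would outline only the dimmer survivors and mistake their loss for reduced entry. But the exposure lasts ten minutes and ends in immediate fixation. Platinum damage takes hours to produce cell death, and an abundant protein such as MYO7A is very unlikely to disappear within minutes. Transduction channels could be blocked in that time, but a cell with blocked channels would still stain and still be counted.

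Dissection and overnight culture are more likely causes of missing cells. Both happen before treatment, so they should not favour either group, and pairing the ears controls for variation between pups. Uptake varies along the cochlea, but matched regions of the basal turn keep that gradient out of the comparison. A 200 μm stretch should contain roughly a hundred hair cells, enough for a stable mean for each ear, with the eight pairs serving as the replicates.

Would the outlines depend on the signal I am trying to measure? They would if I found cells by their Texas Red fluorescence, because those with the least uptake could vanish from the analysis. MYO7A identifies hair cells at this age whether or not gentamicin has entered, and it fills the cell body well enough to trace. Staining in one batch, fixed imaging settings and a blinded observer leave little opportunity for the boundaries to be drawn differently in treated ears.

I expect similar hair cell numbers in the two groups. That would say nothing about cisplatin's eventual toxicity, but the count comes almost free with the outlining, and it shows whether the uptake means were drawn from comparably intact tissue. An extra death assay or second marker would add work to address something that has had almost no time to happen. I would carry out the identification and counting as planned, with high confidence in that step.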